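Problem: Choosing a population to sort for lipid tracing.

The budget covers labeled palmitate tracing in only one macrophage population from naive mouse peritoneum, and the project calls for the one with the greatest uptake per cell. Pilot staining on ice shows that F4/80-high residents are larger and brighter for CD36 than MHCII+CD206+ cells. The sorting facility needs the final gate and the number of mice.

Solution: Plan provisionally around the yield of MHCII+CD206+ cells. Despite their size and weaker staining, they take up more BODIPY C16. Chilled samples can understate available CD36, which rises on MHCII-high cells within 20 minutes at 37 °C. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts are better guides for these populations. Before booking, pulse unsorted lavage with 5 µM BODIPY C16 for 20 minutes at 37 °C and compare both gates within each animal. Choose the gate with more uptake, then divide the cells required by its sorted yield per mouse.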